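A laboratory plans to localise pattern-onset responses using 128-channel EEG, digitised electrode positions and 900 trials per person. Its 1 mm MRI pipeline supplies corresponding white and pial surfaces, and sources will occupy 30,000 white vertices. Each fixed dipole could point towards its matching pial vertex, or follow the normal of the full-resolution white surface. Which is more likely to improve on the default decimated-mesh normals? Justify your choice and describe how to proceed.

Model answer: One option redefines a model input, while the other calculates the existing input more finely. Each must be judged by the size of its change relative to the sensitivity of the measurement. Models that are too alike receive much the same score, although being different doesn't guarantee being better.

Full-resolution normals, like patch-averaged ones, lie only about 10° from the default on the white surface. In MEG they bring no benefit, probably because the smallest detectable error is around 15°. They also still assume that cortical columns meet a single boundary squarely. A laboratory trying only this option could obtain a tie and mistakenly dismiss orientation as unimportant.

The white-to-pial link vectors are the better bet. They differ by about 25° and usually improve MEG fit, which is an empirical finding and isn't equally true of every two-surface method. EEG has different sensitivity to orientation and depends more on skull conductivity, so the benefit needs checking.

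The laboratory should keep identical vertices and triangles when decimating the two surfaces, normalise each white-to-pial vector, and recompute the lead fields. It should then simulate EEG patches at its own signal-to-noise ratio, rotating orientations in steps of about 7° to locate a free energy loss of 3. If the mean angle between links and default normals is larger than this, it should invert the same real data under both, preferring links where free energy rises by more than 3.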